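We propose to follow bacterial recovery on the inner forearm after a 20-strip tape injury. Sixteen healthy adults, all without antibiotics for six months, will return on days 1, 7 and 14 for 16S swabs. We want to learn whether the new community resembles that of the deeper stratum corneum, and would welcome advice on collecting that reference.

Recent antibiotics would be the usual objection, but your entry criteria cover that. My concern is that reaching the reference layer means discarding material. Where a population thins with depth, digging too far leaves only assay background to measure.

Swabbing your fresh wound could do just that, making every follow-up seem falsely remote from the deep community. On upper buttock, bacterial DNA can become undetectable by about 15 strips, so 15 serves for the injury and about 10 for the reference. Other labs' findings are mixed, and for forearm this is only a suspicion.

Please add a pilot measuring 16S load by qPCR after 0, 5, 10, 15 and 20 strips. Adopt the deepest level reliably above air-exposed swabs, whatever the injury depth. Collect surface, intermediate and deep baselines from separate patches on one arm. Make three wounds on the opposite arm, and sample a new one at each visit.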